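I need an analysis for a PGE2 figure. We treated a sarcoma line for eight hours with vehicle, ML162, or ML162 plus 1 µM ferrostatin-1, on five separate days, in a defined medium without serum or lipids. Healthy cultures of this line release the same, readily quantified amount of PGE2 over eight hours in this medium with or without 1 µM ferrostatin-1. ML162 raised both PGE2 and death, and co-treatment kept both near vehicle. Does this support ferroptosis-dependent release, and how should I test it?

It does, and the standard rescue comparison is appropriate. That comparison fails when ferrostatin-1 lowers prostaglandin output in healthy cells, because an induced rise from a lowered baseline can land at the vehicle value and pass for a rescue. Your healthy cells release the same amount with or without the drug at the relevant dose and duration, so vehicle is a valid baseline for co-treatment. Your medium also supplies no oxylipins, so the rise cannot be material from the medium that dying cells have stopped consuming.

1. Confirm that the readings fall within the assay's quantifiable range and that seeding density, medium volume and solvent were matched.

2. Average the technical wells for each condition on each day, then take logarithms. The five days are your independent replicates.

3. Fit an ANOVA with treatment as a three-level factor and day as a block.

4. Estimate ML162 versus vehicle, co-treatment versus ML162, and co-treatment versus vehicle, using Tukey's adjustment. Convert the differences and their 95% confidence intervals back to fold changes.

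5. Conclude that there is a rescue if ML162 exceeds vehicle and co-treatment is clearly below ML162. Use the interval for co-treatment versus vehicle to describe how complete it is, since a nonsignificant difference does not prove equality.

6. Plot the absolute concentrations for each day beside the cell counts and death measurements.

You can then write that ML162 increases PGE2 release and that ferrostatin-1 prevents the increase, supporting dependence on the ferroptotic process. As with any drug rescue, a second inducer and a genetic rescue would strengthen the case. FSP1 overexpression, compared with its own uninduced baseline, is a suitable choice. Avoid saying that death itself is required, because both rescues stop lipid peroxidation and death together.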